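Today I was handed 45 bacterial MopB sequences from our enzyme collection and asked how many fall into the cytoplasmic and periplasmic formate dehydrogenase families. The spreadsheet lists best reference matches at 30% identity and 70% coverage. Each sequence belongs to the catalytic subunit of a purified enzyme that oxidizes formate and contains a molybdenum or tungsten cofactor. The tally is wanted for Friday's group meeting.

These labels come from scoring overall resemblance to references and taking the winner. In a genome survey, that can put cofactor-less Nqo3/NuoG among the formate dehydrogenases, even with Nqo3 references present, so I would need to inspect every hit for its metal-binding cysteine or selenocysteine.

My sequences, however, all come from purified enzymes that hold the cofactor and oxidize formate. There are no cofactor-less proteins here to be miscounted. I will use the best matches as they stand, total each family, and divide by 45 to describe the collection.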